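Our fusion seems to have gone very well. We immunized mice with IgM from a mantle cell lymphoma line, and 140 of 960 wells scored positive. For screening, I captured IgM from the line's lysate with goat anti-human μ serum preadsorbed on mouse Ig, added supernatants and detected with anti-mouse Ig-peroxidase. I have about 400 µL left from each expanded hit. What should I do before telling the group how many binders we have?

Announcing 140 binders could mean counting every well that secretes IgM. Preadsorption can leave antibodies that recognize mouse μ chains, so the coat may be collecting hybridoma IgM with no antigen involved.

Divide each supernatant among four wells at 50 µL apiece. Run two in your current format, one with lysate and one without. Run the other two the same way, but substitute an F(ab')2 anti-μ coat and protein G-HRP. This substitution matters most: protein G does not report IgM, and removing the goat Fc keeps it from reporting the coat. Use the leftover supernatant for isotyping.

Put an irrelevant mouse IgM and an established anti-human IgM mouse IgG through all four conditions. With protein G and lysate, the first should be blank and the second positive. Little evidence exists on which sera are affected, so rely on these controls.

Report wells that need lysate under both detectors as IgG candidates, pending tests on purified antigen and IgM-positive and IgM-negative cells. Keep lysate-dependent IgGs that protein G missed. List IgMs as unresolved until tested on directly coated antigen.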